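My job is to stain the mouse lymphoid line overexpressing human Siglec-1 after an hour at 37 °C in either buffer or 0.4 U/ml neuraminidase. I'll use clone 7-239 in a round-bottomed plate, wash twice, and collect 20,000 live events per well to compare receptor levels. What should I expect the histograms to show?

I'm treating label bound as protein present, while remodelling the surface in just one arm. If something obstructs the labelling site, whichever arm has more obstruction will read low. That reminds me of mouse TMC1, which reaches the cell surface but takes up little biotin label, probably because its reactive groups are tucked away.

My receptor binds sialic acids on its own cell, and only the buffer arm keeps them intact. So the enzyme histogram should move right, and I could easily miscall that upregulation.

Half-maximal binding near 3 nM doesn't spare 7-239 from masking. Clone 7D2 happens to be much less affected, though both block ligand binding. I'll titrate it on both arms in separate wells and compare background-subtracted medians. If it barely moves while 7-239 climbs, I'll record better access to a similar amount of Siglec-1.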